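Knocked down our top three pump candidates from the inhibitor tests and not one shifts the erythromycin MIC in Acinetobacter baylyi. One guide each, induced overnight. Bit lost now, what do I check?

Check first that the knockdowns worked, since a single untested guide can easily fail. Run RT-qPCR on each target in induced cells against a non-targeting control, looking for roughly an 80% drop or better. Also make sure inducer was in the MIC plates themselves, because repression can wear off as the overnight culture regrows.

If transcripts haven't dropped, try two or three guides per gene, targeting the non-template strand near the start. A guide against an essential gene is a quick test of the whole system, as induction should stop growth.

If repression is good, the pumps may cover for each other, or the shift may be too small for twofold dilutions. Run growth curves at a quarter and half of the MIC, then try combined knockdowns. Include the AdeIJK counterpart if it isn't among your three, as it's a strong candidate for intrinsic macrolide resistance.

The inhibitor result could also be misleading. PAβN in particular permeabilises the outer membrane, which sensitises cells to erythromycin regardless of efflux. If you used it, repeat with 1 mM magnesium added and see whether the effect survives.

Your best fallback is outright deletion. A. baylyi ADP1 takes up PCR products naturally, so a resistance cassette with about 1 kb flanks may be quicker than troubleshooting guides.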